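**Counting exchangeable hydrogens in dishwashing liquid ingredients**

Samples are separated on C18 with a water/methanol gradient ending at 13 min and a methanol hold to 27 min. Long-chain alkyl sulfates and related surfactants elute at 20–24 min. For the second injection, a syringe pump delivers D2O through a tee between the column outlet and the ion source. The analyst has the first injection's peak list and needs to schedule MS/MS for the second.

1. **Keep the normal retention times.** Long-tailed surfactants in the methanol hold can elute many minutes early when the column itself runs in D2O/MeOD. Here D2O enters after the column, so the separation is unchanged and there is no reason to extend windows back toward the gradient's end.
2. **Use your usual narrow windows, covering each peak's width.** Check one standard with the tee connected, because extra plumbing can add a slight delay.
3. **Calculate the exchanged precursors.** For n hydrogens on O, N or S, add (n+1) × 1.00628 for [M+D]⁺ or (n−1) × 1.00628 for [M−D]⁻. Include partly exchanged forms, since the ordinary eluent still supplies hydrogen.
4. **Isolate about 1 m/z and check accurate masses.** A carbon-13 peak lies only 0.0029 Da below a single deuterium shift and can be mistaken for it.
5. **Pair peaks at matching times and confirm with fragments.** Take the count from the precursor, because fragments can acquire deuterium in the collision cell.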